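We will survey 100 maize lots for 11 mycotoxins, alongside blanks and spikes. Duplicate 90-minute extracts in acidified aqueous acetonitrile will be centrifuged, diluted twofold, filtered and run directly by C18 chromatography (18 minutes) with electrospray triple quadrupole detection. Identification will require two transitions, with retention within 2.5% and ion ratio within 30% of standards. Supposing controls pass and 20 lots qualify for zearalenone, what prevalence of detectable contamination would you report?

Let's start with what this method relies on. Acidified acetonitrile extraction followed by dilution and injection is a standard approach for cereals. It needs a dry, millable material that releases its toxins and gives a manageable background. Maize fits, and zearalenone dissolves well in this solvent.

Could we be counting something else as zearalenone? With no cleanup, oils and pigments do reach the column. But an impostor must match the retention time, precursor mass, both fragments and their ratio. Solvent impurities would show in our blanks, which pass. A component peculiar to certain lots could escape those blanks, but it would have to meet every criterion in several lots to shift our answer appreciably. Zearalenone is well retained and gives characteristic fragments, and its familiar reduced relatives differ in precursor mass. We have little reason to expect such interference, especially as zearalenone itself is common in maize.

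Could we be missing positives instead? Maize extract can suppress electrospray ionisation, and a twofold dilution will not remove that entirely. Our passing spikes show that we can see the toxin in this matrix at the tested level. Variation between lots might move a borderline sample, but we are claiming only detectable contamination, so traces below our limit do not undermine the result.

We would report detectable zearalenone in 20 of 100 lots, a prevalence of 20%, with the detection limit in maize stated alongside. If the lots represent a wider supply, the 95% confidence interval is roughly 13–29%.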